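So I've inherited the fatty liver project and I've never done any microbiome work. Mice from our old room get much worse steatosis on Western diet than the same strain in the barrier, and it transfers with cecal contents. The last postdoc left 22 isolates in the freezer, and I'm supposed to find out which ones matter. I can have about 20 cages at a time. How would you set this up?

I'd add the isolates back to old-room mice whose susceptibility you've removed with an antibiotic. Cecal contents bring a whole community, but isolates may need partners that barrier or germ-free mice lack.

Have an experienced anaerobe grower help you revive them, check purity, identify them by 16S sequencing and freeze backups. Meanwhile, pilot vancomycin, 0.25 g/L in drinking water for two weeks. Check that it depletes your candidates, spares other taxa and keeps steatosis low after withdrawal for your full diet duration.

If so, give treated mice vehicle, old-room cecal contents or all 22 pooled, alongside untreated old-room mice given vehicle. Use five cages of two or three mice per group, since the cage is your replicate. Grow strains separately and mix just before gavage, typically 10^8 CFU each. Dose daily for eight days after withdrawal, then start the diet. Measure liver triglyceride and histology, confirm colonization in feces, and always handle controls first.

If the pool works, test three subpools, then individual strains from whichever matters. If only cecal contents work despite good colonization, sequence both rooms' feces to find what's missing.

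If no antibiotic works durably, copy the successful transfer protocol in barrier mice with the pool, omitting each subpool in turn, and treat single-strain negatives as inconclusive.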